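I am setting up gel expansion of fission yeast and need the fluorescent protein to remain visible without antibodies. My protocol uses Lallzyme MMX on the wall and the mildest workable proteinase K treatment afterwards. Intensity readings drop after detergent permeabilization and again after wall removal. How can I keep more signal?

Most people would reach for a protease inhibitor during wall removal. That can leave cells unexpanded or misshapen, because Lallzyme's stray protease apparently completes the loosening that minimal proteinase K cannot manage alone. Keep it working. Save the fluorophore by skipping detergent before the wall digest and polymerizing with 0.05% fresh glutathione, then use proteinase K at 3 U/ml of assayed activity. Support for this explanation is thin, so verify that your cells and their nuclei both widen about fivefold.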